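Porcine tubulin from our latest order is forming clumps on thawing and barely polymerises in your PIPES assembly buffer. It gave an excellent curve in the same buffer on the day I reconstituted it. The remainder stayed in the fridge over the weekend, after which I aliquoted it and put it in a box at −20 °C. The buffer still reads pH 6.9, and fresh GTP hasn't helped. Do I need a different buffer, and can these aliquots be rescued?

Keep the buffer, but replace the tubulin. Your first curve shows that the buffer works, and the protein has almost certainly denatured in storage. Tubulin loses activity over hours to days in the fridge, and slow freezing at −20 °C adds further damage.

The clumps cannot be revived. You could spin them out and recover any active remainder by a cycle of warm assembly and cold disassembly, but the yield is unlikely to justify it, and I wouldn't use it for kinetics.

Handle the next vial this way.

1. Reconstitute on ice to about 10 mg/ml in 80 mM PIPES, pH 6.9, with 2 mM magnesium chloride, 0.5 mM EGTA and 1 mM GTP, or as the supplier directs.
2. Immediately divide it into single-use aliquots, snap-freeze in liquid nitrogen and store at −80 °C.
3. Thaw each aliquot quickly, move it to ice as the last crystal melts, and use it within an hour or so.
4. For kinetics, clear it at about 100,000 g for 10 minutes at 4 °C and remeasure the concentration.
5. Test one thawed aliquot under your original conditions, using that first curve as the benchmark.

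If you have no −80 °C or liquid nitrogen storage, buy small lyophilised vials and reconstitute one per experiment.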